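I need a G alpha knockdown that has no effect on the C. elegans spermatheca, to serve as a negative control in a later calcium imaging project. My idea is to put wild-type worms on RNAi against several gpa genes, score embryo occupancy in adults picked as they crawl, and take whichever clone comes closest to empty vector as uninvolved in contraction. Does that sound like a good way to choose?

Use the count only to make a shortlist. By your criterion gpb-2 RNAi would look inert, yet in immobilized worms it disturbs calcium signaling and about half the transits fail. Your calcium project will use immobilized worms too. For each shortlisted clone, film early ovulations in your reporter strain on the mount you intend to use, and compare failed transits and calcium traces with empty vector animals mounted identically. Choose a clone that matches in both the count and the movies, and use empty vector as your negative control until you have one.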